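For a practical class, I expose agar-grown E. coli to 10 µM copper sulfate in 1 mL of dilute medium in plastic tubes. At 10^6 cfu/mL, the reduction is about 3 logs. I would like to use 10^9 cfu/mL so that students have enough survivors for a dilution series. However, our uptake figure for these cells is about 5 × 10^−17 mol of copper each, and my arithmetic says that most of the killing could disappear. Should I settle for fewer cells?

The usual approach is to compare the cells' binding capacity with the available copper, and its flaw is that it treats the supply as fixed. That can mislead in wet films on metallic copper, where E. coli's log reduction appears to hold roughly steady as density rises, possibly because the metal replaces ions and kills by contact. Even there, reports are mixed and a local check is needed.

Your tubes contain a measured amount of salt and no metal. The supply really is fixed, so go ahead with your calculation and use fewer cells.

1. Work out the dose. One milliliter at 10 µM contains 10 nmol of copper.

2. Calculate capacity as density × volume × uptake per cell. This gives 0.05 nmol at 10^6 cfu/mL, 0.5 nmol at 10^7, and 50 nmol at 10^9. The densest suspension could bind five times the dose, so expect substantial protection, although this sum cannot give the exact kill.

3. Start at 10^7 cfu/mL, where capacity is about 5% of the dose. If the reduction stays near 3 logs, each tube will hold about 10,000 survivors, enough for a short dilution series.

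4. Keep the agar pre-culture, medium and exposure time unchanged. Growth conditions can alter susceptibility, and extra broth would itself bind copper.

5. Before the class, run 10^6, 10^7 and 10^8 cfu/mL together from three independent cultures, each with a copper-free tube incubated equally long. Calculate R = log10(control count / treated count), and plot it against log10 density. Treat any tube without survivors as a lower bound.

6. Confirm that sampling ends the exposure. Compare a small inoculum's survival in saline, recovery broth, and recovery broth containing the copper you would carry over.

Give the students the lowest density that provides both comfortable counts and a clear kill.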